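Reading quickly, I would have said that digesting a tissue's basement membrane with collagenase removes collagen IV from a mass spectrometry profile, since the fragments escape ordinary searches. In fact it remains among the strongest components, probably because its end domains resist the enzyme and yield easily detected peptides.

I would also have written off the RNA in spiders shelved for years in 95% ethanol. They can still give thousands of coding sequences. Drying probably slows decay, and overlapping scraps suffice for assembly.

In both cases the specimen is badly damaged, but the measurement needs so little of it that the damage hardly shows.

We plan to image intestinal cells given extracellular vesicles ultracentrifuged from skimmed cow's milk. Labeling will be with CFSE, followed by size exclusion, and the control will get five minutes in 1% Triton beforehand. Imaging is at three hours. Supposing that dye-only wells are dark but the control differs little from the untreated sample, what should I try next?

Detergent corresponds to the digestion or the years on the shelf. My equivalent of end domains and RNA scraps is anything large enough to elute early that has amines for the dye. With tumor vesicles, this treatment can leave cellular fluorescence near its untreated level, for reasons still unknown. For milk I can only suspect the same, although co-pelleted casein is an obvious candidate. I could wrongly decide that no vesicles enter the cells.

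Those other researchers could simply use what survived. I have to identify it, because a Triton control is no blank until its labeled particles are shown to be destroyed and removed. I will compare both eluates by particle counting, fluorescence and electron microscopy. If bilayers persist, I will pilot larger detergent volumes and longer incubations. If fluorescent particles lack bilayers, I will try a density gradient. Neither fix is validated, so I will repeat the checks afterwards, and meanwhile report only cell-associated CFSE-labeled material.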